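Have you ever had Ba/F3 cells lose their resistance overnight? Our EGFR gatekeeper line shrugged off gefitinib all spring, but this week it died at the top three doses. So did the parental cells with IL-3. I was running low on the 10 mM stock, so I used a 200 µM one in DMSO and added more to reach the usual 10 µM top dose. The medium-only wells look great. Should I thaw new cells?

This is almost certainly DMSO toxicity, so you shouldn't need to thaw new cells. Reaching 10 µM from a 200 µM stock puts 5% DMSO in the well, compared with 0.1% from your usual stock. If the solvent followed a threefold dilution series, the next two doses contained about 1.7% and 0.6%, and Ba/F3 cells can start to suffer at around 0.5% over a few days.

The parental cells are the giveaway. With IL-3 they don't need EGFR, so their death points to general toxicity. Your medium-only wells look great because they received no DMSO.

For the next run:

1. Make or order fresh 10 mM gefitinib, which is 4.47 mg/mL in DMSO, and freeze it in small aliquots. Check the old tube first, since just 2 µL makes 2 mL of medium at 10 µM, enough for a small repeat.
2. Prepare the dilution series in DMSO at 1,000 times the final concentrations, then dilute each through medium so every well gets 0.1%. Normalise to wells containing 0.1% DMSO alone.
3. On the same plate, give both lines DMSO alone at the percentages you used this week. Matching death without gefitinib confirms the cause.
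4. Include a gefitinib-sensitive EGFR line if you have one, to show that the drug is working.

If the 200 µM stock is all you have, cap the top dose at 0.2 µM for 0.1% DMSO, or 1 µM if your cells tolerate 0.5%. That should still distinguish the gatekeeper line from a sensitive L858R or exon 19 deletion line, although it won't give you a resistant IC50.

Should both lines still die with DMSO held at 0.1%, check the stock concentration and try another lot, bearing in mind that gefitinib itself can have off-target effects around 10 µM. Exclude this week's curves from your analysis, and keep using the cultures you have.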